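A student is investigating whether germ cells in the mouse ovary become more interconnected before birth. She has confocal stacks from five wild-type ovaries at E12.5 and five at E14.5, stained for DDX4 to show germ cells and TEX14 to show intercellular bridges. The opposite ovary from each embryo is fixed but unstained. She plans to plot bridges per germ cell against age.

**1. The usual approach is to count TEX14 rings. Why does it fail here?**

TEX14 builds up after a bridge forms. It marks only about half of RacGAP-positive bridges at E12.5, compared with roughly nine in ten at E14.5. Her plot could nearly double with no change in connectivity.

**2. What should she do with the spare ovaries?**

She should stain them for RacGAP, TEX14 and DDX4. With TEX14 hidden, she counts RacGAP rings or bars joining two germ cells (B), checking each in three dimensions to exclude stray midbodies and remnants. She counts germ cells (N) in the same volume, then counts the bridges with partial or complete TEX14 (T). For each ovary, B/N gives abundance and T/B gives maturity. The expected fractions rest on limited evidence, so she should rely on her own T/B.

**3. Would accepting only double-positive rings be safer?**

No. TEX14-positive bridges are a subset of RacGAP-positive ones, so demanding both markers discards the same young bridges and recreates the false rise.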